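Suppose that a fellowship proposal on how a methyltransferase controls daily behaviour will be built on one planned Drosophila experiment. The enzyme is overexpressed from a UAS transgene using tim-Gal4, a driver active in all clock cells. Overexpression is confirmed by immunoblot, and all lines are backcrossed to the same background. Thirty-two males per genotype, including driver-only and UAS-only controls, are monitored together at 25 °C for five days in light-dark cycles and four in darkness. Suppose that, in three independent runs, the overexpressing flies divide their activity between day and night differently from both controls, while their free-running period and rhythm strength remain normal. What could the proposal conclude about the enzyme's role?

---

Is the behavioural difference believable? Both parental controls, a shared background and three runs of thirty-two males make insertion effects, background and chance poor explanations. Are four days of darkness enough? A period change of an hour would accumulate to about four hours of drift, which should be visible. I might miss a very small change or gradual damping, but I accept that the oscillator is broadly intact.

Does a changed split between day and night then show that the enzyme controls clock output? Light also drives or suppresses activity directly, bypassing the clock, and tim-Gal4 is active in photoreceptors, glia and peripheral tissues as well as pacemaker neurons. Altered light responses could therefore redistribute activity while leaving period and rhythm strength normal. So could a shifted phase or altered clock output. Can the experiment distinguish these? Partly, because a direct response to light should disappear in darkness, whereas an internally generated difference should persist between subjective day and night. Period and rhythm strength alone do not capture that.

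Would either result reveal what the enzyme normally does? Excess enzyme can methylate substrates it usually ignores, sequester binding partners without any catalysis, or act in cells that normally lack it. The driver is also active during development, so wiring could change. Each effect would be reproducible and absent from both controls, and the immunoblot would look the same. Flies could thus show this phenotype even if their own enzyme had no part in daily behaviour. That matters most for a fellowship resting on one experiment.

Have I even shown that the identity of the protein matters? The driver-only flies make Gal4, and the UAS-only flies carry a largely silent gene. Only the experimental flies devote their clock cells to producing a large amount of an extra protein. If that alone disturbed behaviour, all three runs would still agree.

How often does such a burden matter? The design cannot tell me, and I must lean on what has been found experimentally with tim-Gal4. Even β-galactosidase or luciferase can redistribute activity between day and night with free-running rhythms intact. That knowledge is limited to males and this driver, and strained protein handling is only a suspected cause.

I am confident that the proposal could not yet assign any specific role to the methyltransferase. I would drive those two unrelated proteins alongside it, matching background and insertion site where possible, and analyse light-dark and darkness records separately. If they reproduce the shift, there is no evidence of specificity. If the enzyme consistently stands apart, a loss-of-function aim becomes worth proposing.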